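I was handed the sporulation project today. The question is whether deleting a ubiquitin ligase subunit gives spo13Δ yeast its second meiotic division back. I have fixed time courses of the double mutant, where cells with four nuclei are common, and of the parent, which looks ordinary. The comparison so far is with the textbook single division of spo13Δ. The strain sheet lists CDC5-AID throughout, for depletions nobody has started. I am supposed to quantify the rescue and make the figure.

Four nuclei could appear here because of the deletion, because of the tag, or because of both. An idle degron can leave about a tenth of the usual protein, with no TIR1 involved. The parent might tolerate that while spo13Δ responds strongly, so I cannot assume a shared allele drops out of the comparison. Using the textbook baseline would hand any such effect to the ligase.

First, I will treat CDC5-AID as a mutation. Spo13 works with Cdc5, which makes this an especially suspect place for a tag.

Second, I need Cdc5 levels from uninduced tagged and untagged cells. Its abundance changes through meiosis, so I must match stages. The antibody has to recognize Cdc5 itself, or my untagged lanes will be blank.

Third, and most important, I need tagged spo13Δ and an untagged double mutant. After those I will finish all eight strains, covering wild type, two singles and the double in each background.

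Fourth, I will plot the fraction dividing twice in the double mutant minus that in spo13Δ, separately by background, with uncertainty from independently sporulated cultures.

Fifth, I will fix my interpretation now. Rescue without the tag belongs to the deletion. Rescue in tagged spo13Δ makes the tag a suppressor. Rescue that takes both gets reported as joint.

Sixth, if dosage looks responsible, I will bring Cdc5 back to normal and see whether the single division returns, or reduce untagged Cdc5 and look for the same rescue.

A negative untagged result would not clear the ligase. Other substrates could accumulate and block division separately, so I would retest with the suspected route disabled.

I also should not assume the worst. The tenfold estimate comes from one other protein. If both the blots and the mutant counts agree across backgrounds, I can read the genetics at face value.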